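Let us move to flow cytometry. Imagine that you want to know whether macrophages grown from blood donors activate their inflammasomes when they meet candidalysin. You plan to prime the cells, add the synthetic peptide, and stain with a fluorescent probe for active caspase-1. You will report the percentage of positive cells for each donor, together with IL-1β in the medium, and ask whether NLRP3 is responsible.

Cells respond to the physical form of a peptide as well as to its nominal concentration. Put candidalysin in water, as people usually do, and much of its activity sits in microparticles. In THP-1 macrophages, that preparation is some tenfold less cytotoxic than one begun in DMSO, and its IL-1β release runs through NLRP3. Give those cells 1 µM from DMSO, and the release no longer needs NLRP3. So a bright caspase-1 signal from an aqueous stock would not tell you what dissolved peptide does.

Now, that pattern comes from a cell line and one supplier's material, and labs do not all get the same result. For donor cells, begin with DMSO and check. Add 302 µL per mg for 1 mM, and centre your doses on 1 µM, serum-free, with 1% DMSO in all tubes. Look at both preparations at 10 µM under 200×. Test each at 0.1, 1 and 10 µM, with and without an hour of 2 µM MCC950, and let nigericin show that the drug works. Say that dissolved peptide activates NLRP3 only when the particle-free response falls with MCC950.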